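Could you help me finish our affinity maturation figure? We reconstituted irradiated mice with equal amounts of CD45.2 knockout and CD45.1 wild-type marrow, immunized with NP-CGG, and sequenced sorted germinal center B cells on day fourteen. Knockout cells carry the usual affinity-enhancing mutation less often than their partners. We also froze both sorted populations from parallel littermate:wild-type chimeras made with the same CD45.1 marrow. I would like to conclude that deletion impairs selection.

Sequence those frozen controls first. Competition with knockout cells can change selection among their wild-type partners, so your apparent defect could largely be a wild-type gain.

Plot mutation frequency for all four populations. Estimate knockout minus littermate, then CD45.1 cells beside knockouts minus CD45.1 cells beside littermates, with confidence intervals using mice as replicates. A negative first difference supports impairment under competition, while a positive second difference shows that the partners gained. Both may occur. Simply subtracting the control chimeras' gap would leave these effects combined, so report each separately.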